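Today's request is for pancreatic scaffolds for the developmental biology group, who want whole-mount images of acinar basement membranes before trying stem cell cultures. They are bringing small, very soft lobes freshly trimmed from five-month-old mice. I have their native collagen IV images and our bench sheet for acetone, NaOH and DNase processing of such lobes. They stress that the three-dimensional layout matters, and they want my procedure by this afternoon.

Small, soft pancreas with a layout to preserve makes me think about collapse. That happens with embryonic and newborn tissue, whose matrix is probably too weak to stay open without cells. Even mild NaOH leaves it dense, so I would give such tissue 5 minutes in 5 mM EDC, a carbodiimide crosslinker, while it was still intact.

These mice are five months old. The benefit of crosslinking is already smaller by two weeks after birth, and trimming an adult organ into little lobes does not make its matrix immature. I will use the ordinary procedure without EDC.

1. I will set aside one lobe as a matched native reference. The others will be agitated throughout, with thorough ultrapure water rinses after each of the next three steps.
2. I will extract lipids in acetone for the time on our bench sheet, replacing the solvent halfway.
3. I will transfer the lobes to NaOH at our usual adult strength and take them out as soon as they are completely transparent. Extra time would only expose the matrix to more alkali.
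4. I will digest residual DNA with DNase I at 37°C, using our standard dose and time.
5. I will wash them for three days in PBS with penicillin and streptomycin. Those intended for culture will then spend 4 hours in medium.
6. I will check that nuclei, cytoplasm and E-cadherin are gone, then compare laminin and collagen IV with the reference in sections and whole mounts. I am looking for open acini and ducts with continuous outlines.

When I hand the scaffolds over, I should mention that alkali removes most sulfated glycosaminoglycans and that cells placed on top may not travel far inside. Neither point changes the preparation, so I can send the group our existing bench sheet and book the shaker.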